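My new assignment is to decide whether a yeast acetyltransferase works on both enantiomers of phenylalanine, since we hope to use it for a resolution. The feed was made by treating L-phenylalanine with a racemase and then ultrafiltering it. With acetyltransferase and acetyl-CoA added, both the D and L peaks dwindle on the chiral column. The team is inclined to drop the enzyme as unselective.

A perfectly selective enzyme would also consume both peaks if some racemase slipped through the membrane and kept restoring the balance. I should therefore look at the N-acetylphenylalanine on a chiral column. Finding just one enantiomer would suggest that the other amino acid was drained indirectly.

I will also supplement the feed with L-phenylalanine, omit the acetyltransferase, and see whether the excess racemises over the assay's duration. Finally, I will run pure D and pure L separately, with no racemase ever present. The products of those reactions will decide whether we keep the enzyme.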